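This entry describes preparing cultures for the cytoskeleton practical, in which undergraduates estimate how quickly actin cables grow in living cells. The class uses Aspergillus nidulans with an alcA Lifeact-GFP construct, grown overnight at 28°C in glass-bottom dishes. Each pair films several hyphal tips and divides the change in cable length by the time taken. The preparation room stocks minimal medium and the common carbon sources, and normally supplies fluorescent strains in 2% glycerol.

1. Replace glycerol with 2% threonine plus 0.01% glucose for growth and imaging. Glycerol permits enough Lifeact to stabilize cables and slow them about sixfold, whereas this inducer and repressor mixture lowers expression and largely restores their movement.
2. Dispense glucose precisely, because 0.1% leaves almost no fluorescence and omitting it produces stable meshes.
3. Test a dish before class, since the recipe has little validation. Look for faint cables growing at about 0.4–0.6 µm/s, and raise glucose slightly if they creep along near 0.1 µm/s.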